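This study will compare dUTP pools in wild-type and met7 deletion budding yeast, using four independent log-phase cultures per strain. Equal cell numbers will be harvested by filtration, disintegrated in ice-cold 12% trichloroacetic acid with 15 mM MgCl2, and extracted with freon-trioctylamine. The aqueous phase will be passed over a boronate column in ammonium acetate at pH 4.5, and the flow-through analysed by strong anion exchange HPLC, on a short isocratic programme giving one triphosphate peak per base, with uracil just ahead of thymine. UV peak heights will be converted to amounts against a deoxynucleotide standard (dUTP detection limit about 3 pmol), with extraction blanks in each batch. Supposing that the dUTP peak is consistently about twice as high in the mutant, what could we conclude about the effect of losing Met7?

An increase would make biological sense to me, since losing Met7 impairs folate polyglutamylation and hence the conversion of dUMP to dTMP. But I need to know whether the peak in an extract contains the same thing as the peak in the standard.

The neighbouring dTTP peak could lift a small dUTP signal. However, uracil elutes ahead of thymine, away from its tail, and impaired thymidylate synthesis should lower dTTP. That makes spillover an unlikely explanation for a doubling.

The boronate step is more serious. It removes ribonucleotides by binding their cis-diols, which requires alkaline conditions, usually around pH 8.5 to 9. At pH 4.5 an ordinary boronate column releases diols, so UTP will pass through with dUTP. With one triphosphate peak per base, the two will then be counted together. Neither the deoxynucleotide standard nor the extraction blank contains UTP, so both will look fine.

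How much would that matter? Ribonucleotides exceed even the normal deoxynucleotides by roughly tens of times, and dUTPase keeps dUTP far lower still. I'd expect UTP to outweigh wild-type dUTP by roughly a thousandfold or more. That background won't cancel between strains, because it is nearly the whole signal. Slow-growing, respiration-deficient met7 cells could also differ in UTP content or cell volume, and matching cell numbers corrects neither.

I would read the doubling as most likely about twice as much UTP recovered per cell, and conclude nothing about dUTP, which could have changed greatly without visibly moving this peak. I'd repeat the boronate step in ammonium carbonate near pH 8.9 with magnesium, checking UTP removal and dUTP recovery with spikes. I'd then require the remaining peak to disappear with dUTPase treatment, or identify it by LC-MS/MS. True wild-type dUTP may well fall below the 3 pmol limit, in which case UV could give only a lower bound on any increase.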